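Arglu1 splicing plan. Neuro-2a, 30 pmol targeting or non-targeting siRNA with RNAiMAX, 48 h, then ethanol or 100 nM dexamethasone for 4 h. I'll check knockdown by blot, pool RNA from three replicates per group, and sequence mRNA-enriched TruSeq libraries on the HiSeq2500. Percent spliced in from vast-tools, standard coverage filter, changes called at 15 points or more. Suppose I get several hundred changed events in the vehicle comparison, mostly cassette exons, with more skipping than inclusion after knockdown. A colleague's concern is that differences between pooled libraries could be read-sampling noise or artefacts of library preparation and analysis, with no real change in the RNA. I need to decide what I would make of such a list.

Read-sampling noise can be sized roughly. For an exon included half the time, 20 informative reads per library give a standard error of about 16 points on the difference, so a 15-point change means little. With 100 reads the error is about 7 points, and with 400 it is about 3.5. It is smaller for exons that are nearly always included or skipped, as most are. Events just above the coverage filter will therefore contribute false calls, possibly a sizeable minority, but well-covered or large changes will rarely arise this way. Sampling noise should also be about symmetrical, so it would not explain a clear excess of skipping.

A preparation or analysis artefact would have to alter the ratio of two isoforms differently in the two samples. Inclusion is measured from junction reads within the same gene, and both libraries share a protocol and pipeline, so most mapping and sequence biases cancel. Unequal degradation or pre-mRNA carryover could survive that cancellation, but would mainly appear as 3′ coverage bias or a broad shift in intron retention. With comparable RNA quality, hundreds of large cassette exon changes are an unlikely result.

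Pooling averages the variation between cultures while hiding its size. That weakens confidence in individual borderline events, but parallel cultures of one line seldom differ by 15 points at hundreds of well-measured exons.

The list is best read as mostly real splicing change following Arglu1 siRNA treatment, with a noisier low-coverage tail, assuming the blot confirms knockdown. The skipping bias fits Arglu1 favouring inclusion, directly or indirectly. Events should be ranked by coverage and effect size, then compared with the dexamethasone pair, where most real knockdown effects should recur in the same direction. RT-PCR of a dozen or so events in the unpooled RNA would answer the colleague directly, and most well-covered ones should confirm.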